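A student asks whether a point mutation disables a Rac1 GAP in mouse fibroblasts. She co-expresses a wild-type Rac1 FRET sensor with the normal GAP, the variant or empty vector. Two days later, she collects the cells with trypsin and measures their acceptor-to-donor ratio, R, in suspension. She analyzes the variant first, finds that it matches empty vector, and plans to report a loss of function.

1. Why does the trypsin harvest matter? It can itself switch a sensor off, making functional GAPs look dead. TC10 behaves this way in HEK293T cells, but her system needs checking.

2. How should she check? She should calculate (R − R_inactive)/(R_active − R_inactive) for sensor alone, both attached and detached, using matching inactive and active sensor mutants. Values near zero leave no room for GAP effects.

3. What if only attached cells read high? She should retest the variant attached, confirm that the normal GAP lowers R, and reserve suspensions for GEFs.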